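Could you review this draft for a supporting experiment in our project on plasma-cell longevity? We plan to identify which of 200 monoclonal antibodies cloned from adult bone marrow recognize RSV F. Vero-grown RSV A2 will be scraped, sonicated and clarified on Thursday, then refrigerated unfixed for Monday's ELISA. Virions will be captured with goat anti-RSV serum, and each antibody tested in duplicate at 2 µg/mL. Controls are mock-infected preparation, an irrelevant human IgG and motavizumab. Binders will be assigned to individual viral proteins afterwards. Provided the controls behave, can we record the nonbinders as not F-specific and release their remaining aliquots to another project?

A positive well in this ELISA means that an antibody found its epitope on the captured material on Monday. A negative well can mean either that the antibody does not recognize F or that the form of F it recognizes is no longer there.

RSV F is metastable and converts irreversibly from its prefusion to its postfusion conformation. Scraping, sonication and four days of unfixed refrigeration give it ample opportunity to do so, although the fraction converted cannot be predicted from the protocol. This matters for adult marrow, because repeated natural infection generates many antibodies that bind only prefusion F, including some of the most potent neutralizers. Such antibodies could be a substantial share of the true positives.

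The controls would not reveal their loss. Motavizumab binds site II, which is present in both conformations, so it would give a strong signal even on entirely postfusion material. The mock preparation and irrelevant IgG address background binding, and duplicates would simply reproduce the same false negative. Assigning binders to proteins afterwards resolves reactivity to G or N, but never revisits the nonbinders.

Other explanations for a blank well are less troubling. A concentration of 2 µg/mL should be ample for most affinity-matured antibodies. Polyclonal capture is unlikely to mask an epitope throughout particles carrying many F trimers. Using A2 alone could miss subgroup B-specific antibodies, but F is well conserved, so that is a smaller limitation. The truncation of G in Vero cells does not bear directly on recognition of F.

The nonbinders should therefore not be recorded as lacking F specificity, or released, on this assay alone. The aliquots should be held until they have been screened against prefusion-stabilized recombinant F, with a prefusion-specific antibody such as D25 confirming that the antigen is intact. As drafted, the experiment carries a serious risk of giving away genuine F-specific antibodies while every control behaves.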